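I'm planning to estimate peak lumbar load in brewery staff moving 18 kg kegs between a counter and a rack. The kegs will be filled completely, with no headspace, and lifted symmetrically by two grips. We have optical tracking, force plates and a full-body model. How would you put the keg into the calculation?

Sloshing is the obvious worry, but a completely full keg has no free surface to slosh. Think instead about any force that you might prescribe without observing it, because the quantities you solve for will have to cover its mistakes. In fluorescence-guided surgery, forcing the background to slope downwards leaves leaked lamp light to distort the tumour signal, probably understating it where it is weak.

If you derive hand forces from keg mass, you prescribe full support while the counter or rack is still helping. I'd suspect that the lumbar peaks would make the job look worse than it is.

With boxes, that approach can add up to about 25% to peaks in the first and last quarters of handling, and draw them towards pickup or placement. The evidence across labs is mixed, so find out for kegs. Put six-axis load cells in the grips and apply their readings throughout, leaving the keg's mass out of the model. Compare each transfer peak with its mass-based counterpart. Also check the maximum vertical pelvis residual, the artificial balancing force, against 5% of peak net external force, since an average can look fine regardless.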